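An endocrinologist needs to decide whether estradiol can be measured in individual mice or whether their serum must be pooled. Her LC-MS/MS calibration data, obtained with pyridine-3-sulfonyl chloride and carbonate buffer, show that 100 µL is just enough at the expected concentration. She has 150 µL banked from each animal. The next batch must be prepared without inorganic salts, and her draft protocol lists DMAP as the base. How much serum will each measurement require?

Use quinuclidine in acetonitrile and budget about 100 µL. Peak area is proportional to concentration × volume × derivatization yield. At constant noise, the required volume is therefore 100 µL/Y, where Y is yield relative to carbonate. Quinuclidine should give Y near 1. With DMAP, expect roughly 0.4 (0.7 for dansyl chloride), which demands 250 µL and forces pooling, even with an internal standard. Y depends on the reagent, and DMAP does work with the aryl fluoride MPDNP-F. These estimates are thinly supported, so first confirm Y from absolute areas of equal, identically desalted spikes.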